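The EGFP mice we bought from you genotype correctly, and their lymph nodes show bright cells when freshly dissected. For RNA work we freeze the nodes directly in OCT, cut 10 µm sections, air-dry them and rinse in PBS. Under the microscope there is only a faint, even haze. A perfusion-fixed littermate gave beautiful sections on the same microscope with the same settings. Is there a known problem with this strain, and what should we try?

This is very unlikely to be the strain. Your bright fresh nodes and fixed littermate show that the reporter works. Cytoplasmic EGFP is small and soluble, so in unfixed tissue it leaks from cells once freezing and thawing break their membranes. It spreads as the section thaws and air-dries, and the PBS rinse washes most of it away, leaving an even haze.

To confirm this, view one section dry, before and after rinsing. Signal that disappears with PBS indicates washout, while a haze beforehand means it has already spread or dimmed on drying. Fixing or antibody staining after the rinse will not recover the lost protein.

First try your existing blocks, skipping both the air-drying and the PBS. Keep embedding nodes fresh in OCT, as you do now. Barely warm each section onto a precooled slide, keep it frozen, then pass it rapidly through 70%, 95% and 100% ethanol and xylene, so EGFP has little time to escape. Dry and view promptly without aqueous mountant. This preserves RNA well and can keep cell bodies visible in brain, but retention varies and is uncertain in lymph node, so check a few sections for distinct cells. Include an EGFP-negative node if possible, since autofluorescent macrophages can be misleading.

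If that fails, immobilize EGFP before freezing. Start with 2 to 4% paraformaldehyde for one to two hours at 4 °C, transfer to RNase-free 30% sucrose until the nodes sink, then embed in OCT. Fixation costs some RNA yield and quality, so extract with a kit for fixed tissue that includes proteinase K and crosslink reversal. Judge the RNA by DV200, and use short qPCR amplicons or random-primed libraries.

If neither approach gives enough signal with usable RNA, the fallback depends on whether position matters. For regions such as follicles, you can identify the area with a quick ethanol-based cresyl violet stain and microdissect it. If you need cell shape in unfixed sections, a reporter fused to a multipass transmembrane protein, such as ChR2-YFP, resists leakage, though it would need a pilot in nodes. If you only need RNA from the EGFP-positive cells, I would go straight to dissociating fresh nodes and sorting live cells into lysis buffer, which keeps the EGFP inside them and usually gives excellent RNA.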